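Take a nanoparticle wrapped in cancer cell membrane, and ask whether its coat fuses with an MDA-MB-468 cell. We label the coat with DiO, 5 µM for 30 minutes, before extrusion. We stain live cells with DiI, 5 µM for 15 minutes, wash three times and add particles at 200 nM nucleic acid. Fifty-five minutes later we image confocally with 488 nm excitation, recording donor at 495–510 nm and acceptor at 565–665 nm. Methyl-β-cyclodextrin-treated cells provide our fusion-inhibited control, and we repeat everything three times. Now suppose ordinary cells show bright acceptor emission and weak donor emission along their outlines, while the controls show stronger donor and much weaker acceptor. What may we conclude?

Excited DiO passes energy to DiI only when the two lie within a few nanometres of each other. A particle merely resting on a cell keeps most of its DiO too far away for efficient transfer. When the membranes merge, the dyes mingle in one bilayer, and we see the donor dim as the acceptor brightens.

We might wonder whether the acceptor signal is simply DiI excited directly at 488 nm, or DiO emission spilling into its channel. But both groups received the same DiI stain and so should have similar direct excitation, while spillover would be greatest in the controls, where the donor is brighter. Neither explains the two channels moving in opposite directions. The strong donor signal in the controls also tells us that particles still reach those cells.

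We may therefore conclude that the coat's lipids mix with the plasma membrane within 55 minutes, in a way that is sensitive to cholesterol depletion. With the signal lying along the cell outlines, we have good evidence for fusion at the cell surface.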